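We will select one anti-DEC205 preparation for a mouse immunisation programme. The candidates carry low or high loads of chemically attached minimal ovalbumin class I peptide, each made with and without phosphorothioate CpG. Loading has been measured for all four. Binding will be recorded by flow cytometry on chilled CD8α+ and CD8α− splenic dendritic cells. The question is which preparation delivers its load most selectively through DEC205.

Candidates will be judged chiefly by what blocks their binding. Ranking by brightness could reward the wrong preparation, because the short epitope can bind both subsets in the cold, and CpG can make targeted and irrelevant antibodies look almost alike.

1. Each candidate will be paired with an isotype of similar peptide and CpG loading, since a naked isotype lacks both routes. Anti-DEC205 without cargo will define the receptor pattern on the two subsets.

2. Dilution series will span roughly 0.3–120 nM. The provisional dose is 30 nM, subject to its being subsaturating. Conjugates may need nearly ten times the parent antibody's concentration to saturate.

3. Aliquots will be pretreated for 15 minutes with buffer, unlabelled anti-DEC205 at 100 µg/ml, unbiotinylated free epitope at 15 µM, or non-stimulatory phosphorothioate oligonucleotide at 5 µM. Pairs and the triple mixture will expose overlapping routes.

4. The endpoint for each subset is F = (U − C)/(U − B), where U, C and B are the uncompeted, competed and background medians. Values for different competitors need not add to one. With free epitope, a high F for the isotype-peptide control and an intermediate F for its targeted partner will indicate peptide-mediated binding.

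5. A candidate passes if receptor blockade abolishes staining and its isotype stays close to background. Should peptide binding disqualify them all, we will fuse full-length ovalbumin genetically to the antibody, keeping an extended peptide as second choice. Replacements face the same test before and after CpG coupling, because CpG can make even a fusion bind off target.

6. The chosen construct and its matched isotype will then be compared for uptake and T-cell priming in mice. Both are required, as similar uptake can accompany different priming.

Existing support is mainly qualitative and sparsely replicated, so effect sizes will come from our own independent repeats. Competition will not identify the peptide's binding partner, which remains unknown.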